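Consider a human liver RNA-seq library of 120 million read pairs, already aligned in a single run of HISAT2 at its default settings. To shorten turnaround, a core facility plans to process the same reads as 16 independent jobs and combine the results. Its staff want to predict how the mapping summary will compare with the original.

Expect secondary alignments to drop by about a tenth, unique reads to climb by one or two percent, and alignment rate to barely rise. The splice sites HISAT2 learns while running appear chiefly to add candidate placements rather than settle ties. Each job learns fewer, so some ambiguous reads merely look unique, which is no evidence of improved accuracy. Support for these sizes and this explanation is limited. Check the sizes by calculating 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, since alignment rate conceals the change.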